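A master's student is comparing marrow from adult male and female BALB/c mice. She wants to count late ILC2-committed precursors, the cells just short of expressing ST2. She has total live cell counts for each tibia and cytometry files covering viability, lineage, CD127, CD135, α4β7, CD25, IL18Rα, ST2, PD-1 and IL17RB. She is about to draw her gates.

**1. Most people would begin by selecting α4β7⁺ progenitors. What would that do to her counts?**

It would make them too low in both sexes. The arrival of IL17RB coincides with a drop in α4β7, so she would be comparing only the bright edges of the two populations.

**2. Which cells should she count instead?**

With α4β7 and CD25 left unrestricted, she should take live Lin⁻ singlets through CD127⁺ CD135⁻, then ST2⁻ IL18Rα⁺, and finally PD-1⁻ IL17RB⁺, using fluorescence-minus-one cutoffs. Committed precursors still display IL18Rα, whose disappearance belongs to maturation after ST2 is gained. Their fraction of all live singlets, multiplied by the tibia's live cell total, gives the count.

**3. How can she check the assignment, given that this staging has little independent confirmation?**

Her cells should be dimmer for α4β7 than PD-1⁺ IL17RB⁻ progenitors. In fresh samples, they should lack T-bet and RORγt and yield mainly CD25⁺ ICOS-high progeny after five days on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml). Demonstrating commitment cell by cell requires clonal cultures.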